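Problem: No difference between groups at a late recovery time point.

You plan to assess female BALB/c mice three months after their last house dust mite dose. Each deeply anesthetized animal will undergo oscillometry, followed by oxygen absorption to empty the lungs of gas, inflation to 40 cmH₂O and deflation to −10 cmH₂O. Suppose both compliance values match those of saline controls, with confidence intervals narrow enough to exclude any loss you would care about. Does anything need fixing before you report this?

Nothing needs fixing. A negative result can mislead when only smaller maneuvers are used soon after exposure. At that stage, these mice look nearly normal by oscillometry and only slightly affected in loops from air-filled lungs, although compliance in full-range loops from degassed lungs is down by about a third.

Your final inflation starts from degassed lungs, so the more sensitive maneuver is already included, and it agrees with oscillometry. Give both estimates with their intervals, and report no meaningful compliance deficit by either maneuver at three months.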